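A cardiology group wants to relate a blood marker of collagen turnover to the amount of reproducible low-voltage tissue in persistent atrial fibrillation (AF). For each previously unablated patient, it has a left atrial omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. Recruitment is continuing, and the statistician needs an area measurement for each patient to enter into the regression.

Start with what lowers a recorded voltage. Tissue may give small signals at any rate, it may do so only when activated rapidly, or the reading may reflect disorganised activation or measurement error. The AF low-voltage area therefore divides into fixed, functional and unconfirmed parts:

A = F + R + U.

Pacing at 600 ms removes both speed and disorder, revealing only F. Subtraction gives R + U, with no way to separate them. Treating that remainder as error assumes R is negligible, although most vanished zones are rate-dependent.

Pacing at 250 ms restores speed while keeping activation organised. Add this map before ablation, with matching site, catheter, settings and density, ensuring 1:1 capture and pausing for hypotension. Pair points within 3 mm along the surface.

Within the AF zones, F is the area below 0.5 mV at 600 ms, and R is the additional area below it at 250 ms. Regress the marker against F + R and against each component, since neither necessarily represents fibrosis. For earlier patients, enter R as missing, because zero would understate their burden.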